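A blood chemist might reasonably trust plasma kept at −80 °C. Over many months, however, a protein called apolipoprotein F slips off the cholesterol-carrying particles that held it. Measure only what remains attached, and real differences between patients can disappear.

Fish breeders face a faster clock. Sole semen loses motility after minutes undiluted, probably because contaminating urine sets the sperm going prematurely, so it is best collected directly into storage solution. The chemistry differs, but each specimen drifts before anyone measures it.

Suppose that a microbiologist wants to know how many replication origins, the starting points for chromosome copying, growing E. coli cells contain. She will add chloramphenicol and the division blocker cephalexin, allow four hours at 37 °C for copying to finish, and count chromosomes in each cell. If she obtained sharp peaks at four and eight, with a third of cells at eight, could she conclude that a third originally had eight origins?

Her inference reaches backwards across an interval in which the specimen is still at work, and such intervals favour later states over earlier ones. Just as bound protein becomes free, or resting sperm probably become active, four-origin cells can become eight-origin cells. She could conclude only that at most a third began with eight. Sharp peaks show that copying finished, without showing when it began.

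Chloramphenicol shuts down protein production almost immediately, but can let new rounds start for longer than rifampicin does, probably because RNA synthesis continues. The mean may come out roughly a quarter higher. Since her incubation is essential, she should change the drug, using 300 µg/ml rifampicin with 36 µg/ml cephalexin for four hours. Experience varies between laboratories, so she should try both treatments on one divided culture, look for extra cells at eight in chloramphenicol, and report the rifampicin count.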